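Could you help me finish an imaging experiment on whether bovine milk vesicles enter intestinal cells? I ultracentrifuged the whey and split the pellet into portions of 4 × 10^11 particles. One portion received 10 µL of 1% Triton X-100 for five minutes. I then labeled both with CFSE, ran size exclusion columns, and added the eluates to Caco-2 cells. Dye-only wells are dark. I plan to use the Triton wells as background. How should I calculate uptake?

Do not subtract those wells yet, because they may be about as bright as the untreated ones. CFSE labels protein amines and the column sorts by size, so surviving vesicles and aggregated milk proteins could both give puncta. Dark dye-only wells exclude neither.

First, compare the two eluates by particle counting, fluorescence, and electron microscopy. Remaining bilayers mean incomplete lysis. Fluorescent particles without bilayers suggest aggregates and justify a density gradient.

For 100 nm vesicles, detergent molecules per lipid are roughly 10^11 × microliters of 1% Triton / particle count. Your ratio is 2.5, which may be marginal, so pilot larger volumes and longer incubations. These are untested precautions, so recheck the eluates afterward.

Dose equal volumes from equal starting material, including a dilution series to show that a loss is detectable. Measure fluorescent area above a threshold set from blanks, then calculate 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across preparations. A low residual supports a detergent-sensitive source. A high one leaves vesicle uptake open, so report cell-associated CFSE-labeled material.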